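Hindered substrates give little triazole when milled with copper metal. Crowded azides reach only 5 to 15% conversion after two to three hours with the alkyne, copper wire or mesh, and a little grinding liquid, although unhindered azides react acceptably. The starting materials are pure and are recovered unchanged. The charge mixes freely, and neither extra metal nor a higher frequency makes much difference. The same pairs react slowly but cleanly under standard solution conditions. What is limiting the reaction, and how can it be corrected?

The likeliest limit is the supply of active copper(I), compounded by short runs. The metal releases only a little from its surface, enough for easy azides but too little for crowded ones that are slow even in solution.

First add one equivalent of sodium ascorbate with acid-rinsed mesh and mill at 30 Hz for six to eight hours, continuing while conversion rises. A reductant can help even with metallic copper, possibly by releasing copper(I) from surface oxide and keeping it reduced. The benefit may vary with substrate, so compare jars with and without it by NMR at three, six and eight hours.

If that fails, add the catalyst directly. Start with 5 to 10 mol% copper(II) acetate, 20 to 40 mol% sodium ascorbate and one TBTA per copper, with about 0.2 microlitres of methanol per milligram of solids. Mill for an hour at 25 to 30 Hz, longer if conversion is rising, preferably in zirconia, since steel can reduce copper salts. For very crowded azides, try 5 mol% of an N-heterocyclic carbene catalyst such as CuBr(SIMes).

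Temperature is the other likely limit, because faster shaking does little to overcome a steric barrier. Mill briefly, then hold the charge at 40 to 60 °C overnight, on a small scale and only if the azide's thermal stability allows.

To distinguish the two, split each charge between room temperature and warm ageing. Improvement with ascorbate or ligated catalyst points to copper supply, while improvement only on warming points to the barrier. Wash NMR samples with aqueous EDTA immediately so they don't continue reacting.

If conversion stays low, use your solution conditions, concentrated and warmed, with the ligand added.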